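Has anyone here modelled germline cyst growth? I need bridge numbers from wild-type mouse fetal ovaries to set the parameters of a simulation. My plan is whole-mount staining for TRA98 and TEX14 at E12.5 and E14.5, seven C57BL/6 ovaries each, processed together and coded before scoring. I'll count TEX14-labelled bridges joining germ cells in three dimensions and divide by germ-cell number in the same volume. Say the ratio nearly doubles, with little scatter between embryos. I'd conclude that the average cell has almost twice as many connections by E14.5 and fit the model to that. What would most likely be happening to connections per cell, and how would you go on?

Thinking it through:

The model needs physical connections, whereas the count gives TEX14-positive objects per germ cell. Coding and joint processing deal with scorer bias and batch effects, and counting in three dimensions avoids sectioning losses. Each bridge serves two cells, so mean connections are twice the ratio, but that factor cancels in a fold change.

What does the geometry allow? Incomplete division makes a tree, so a cyst of n cells has n minus one bridges. Pairs give 0.5 bridges per cell, four-cell cysts give 0.75, and no cyst reaches one. A true doubling therefore requires a starting ratio below 0.5, meaning that clusters average fewer than two cells at E12.5. Cysts do fragment, but germ cells have been dividing incompletely since about E10.5, and many should already be joined. Growth from four cells to sixteen would raise connections per cell by only a quarter.

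That makes me question whether TEX14 reveals the same fraction of bridges at both ages. It is recruited to the midbody as that structure becomes a stable bridge. At E12.5 the cells are cycling, and young bridges may carry little of it, whereas by E14.5 many cells have entered meiosis and their bridges have had time to mature. Better detection with age would be consistent between embryos, so little scatter offers no protection.

I think connections per cell are most likely rising modestly or staying about level, with much of the apparent doubling reflecting TEX14 accumulation. I am more confident of the geometric limit than of that explanation.

Before fitting, I would count bridges at both ages by serial electron microscopy in a few small volumes, identifying them by cytoplasmic continuity. I would use the TEX14 ratios as parameters only if they agree with those counts, and otherwise fit to the structural numbers.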